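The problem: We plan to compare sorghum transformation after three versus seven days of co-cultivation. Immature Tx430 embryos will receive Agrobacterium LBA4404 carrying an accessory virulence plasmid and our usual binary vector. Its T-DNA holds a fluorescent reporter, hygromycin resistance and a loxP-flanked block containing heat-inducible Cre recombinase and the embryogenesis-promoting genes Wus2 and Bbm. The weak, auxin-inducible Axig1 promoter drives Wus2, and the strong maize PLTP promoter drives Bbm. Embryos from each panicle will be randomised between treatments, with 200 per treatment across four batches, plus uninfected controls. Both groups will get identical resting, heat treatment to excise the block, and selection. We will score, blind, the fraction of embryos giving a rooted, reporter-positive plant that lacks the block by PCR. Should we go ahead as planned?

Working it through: Your final number counts embryos that receive T-DNA, survive, form somatic embryos, excise the block, pass selection and root. Co-cultivation length could affect several of these steps, so I looked for one that would move the score without changing the yield of usable plants.

Seven days could increase delivery but also cause bacterial overgrowth and tissue death. That would be a real cost of the treatment, and because your denominator is the starting embryos, it is properly counted. Longer exposure could also increase transient fluorescence, but a rooted plant that has passed hygromycin selection is unlikely to owe its signal to transient expression.

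The morphogenic genes deserve a closer look. With identical resting periods, the seven-day group has four extra days of Wus2 and Bbm activity before heating. That could produce more somatic embryos, or larger ones in which excision is less complete. Prolonged expression can also impair regeneration. However, those effects come with adopting the longer protocol, and your endpoint requires both rooting and loss of the block. They would prevent you from attributing a gain specifically to T-DNA delivery, but you are comparing protocols. Extra proliferation cannot inflate the result through sibling plants either, because each original embryo counts only once.

Could excision remove the means of recognising a success? As you describe the construct, the reporter and resistance gene lie outside the loxP sites, so both remain. An untransformed escape would lack the block too, but it would fail the reporter requirement, and uninfected controls show the background. Differences between panicles and batches are handled by your randomisation, while blind scoring protects the borderline calls.

With 200 embryos per treatment and a success rate near 20%, for example, you could reliably detect a difference of about twelve percentage points. A smaller one might stay unresolved, but that is reasonable sensitivity for deciding whether four more days are worthwhile.

I cannot tell you which duration will win, but I am confident that this design measures the outcome you care about. Yes, go ahead as planned.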